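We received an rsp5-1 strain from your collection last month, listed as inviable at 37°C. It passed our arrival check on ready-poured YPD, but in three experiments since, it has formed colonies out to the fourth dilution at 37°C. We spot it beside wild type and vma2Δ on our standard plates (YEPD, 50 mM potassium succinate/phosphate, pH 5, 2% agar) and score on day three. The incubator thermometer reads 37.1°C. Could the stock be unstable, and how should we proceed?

Your stock is probably fine. YEPD buffered to pH 5 can suppress the temperature sensitivity of rsp5-1, which fits the strain passing on plain YPD and growing only on your buffered medium. Whether the acidity or the buffer salts are responsible is unclear.

To check, streak from your earliest frozen stock at 25°C. Spot three colonies, your working culture and wild type on ready-poured YPD, your buffered plates and your own YEPD without buffer. Incubate at 25°C and 37°C, unstacked on one shelf, and score on days two and three.

- If the mutant grows at 37°C only on buffered plates, the stock is fine. Use unbuffered YEPD when you need it to die. If you need acidic plates, try 38°C, or YEPD adjusted to about pH 5.5 with HCl, checking that rsp5-1 fails while wild type and vma2Δ still grow.
- If it grows on both homemade media, suspect your yeast extract or peptone and change supplier or lot.
- If only the working culture grows on all three, it has picked up a suppressor or contaminant, so restart from frozen.
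- If everything grows, check the temperature in a flask of water beside the plates, since shelves can differ by a degree.

If you are testing for an interaction with vma2Δ, keep the pH 5 plates. Expect the double mutant to grow very poorly at 37°C, and score it against both singles on the same plate.

Should the frozen stock grow on ready-poured YPD at a verified 37°C, send us the plate images and request a replacement.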